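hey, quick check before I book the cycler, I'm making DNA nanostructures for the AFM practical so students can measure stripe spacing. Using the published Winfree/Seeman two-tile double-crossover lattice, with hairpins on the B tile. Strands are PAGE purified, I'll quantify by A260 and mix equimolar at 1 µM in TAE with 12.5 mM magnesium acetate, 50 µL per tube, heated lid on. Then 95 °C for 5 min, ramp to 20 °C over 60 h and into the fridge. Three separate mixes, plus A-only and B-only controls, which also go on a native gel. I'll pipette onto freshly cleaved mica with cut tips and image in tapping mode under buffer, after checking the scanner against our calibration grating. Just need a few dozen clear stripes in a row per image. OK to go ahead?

The first quantity to establish is how large a crystal the measurement needs. Hairpins on every B tile give stripes roughly 25 to 32 nm apart, depending on the tile variant, so three dozen stripes span about a micrometre. These lattices can grow to several micrometres, and cut tips limit tearing. Pipetting and concentration errors will leave some incomplete tiles, but purified strands mixed by absorbance should give enough ordered patches of that size.

Magnesium could fall short if the buffer and DNA bound most of it. However, the EDTA in ordinary TAE takes about 1 mM, and the DNA contributes only roughly 0.3 to 0.5 mM phosphate. That leaves around 11 mM, enough to stabilise the crossovers and hold the sheets on mica, provided the imaging buffer is the same. DNA is also plentiful. Each tube holds about 50 pmol of each tile, which at roughly 60 square nanometres per tile could cover a few tens of square centimetres. A few microlitres will therefore coat a mica disc, and any crowding is easily diluted at the microscope.

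The ramp averages 1.25 °C per hour. Individual tiles fold within minutes at higher temperatures, while their short sticky ends join at lower ones, so tiles should be complete well before the sheets grow. The cost is about twelve hours above 80 °C, which raises the possibility of depurination and evaporation. Near pH 8, damage should affect only a small minority of strands, even allowing for Tris becoming less alkaline when hot. A sealed 50 µL tube under a heated lid should lose little water, and even a tenth lost would leave both DNA and magnesium within their working ranges.

None of these risks looks large enough to spoil the practical. The single-tile controls will help reveal faulty assembly, and the grating check covers scale error. It is very likely that the preparation will give measurable stripes, so go ahead as planned.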